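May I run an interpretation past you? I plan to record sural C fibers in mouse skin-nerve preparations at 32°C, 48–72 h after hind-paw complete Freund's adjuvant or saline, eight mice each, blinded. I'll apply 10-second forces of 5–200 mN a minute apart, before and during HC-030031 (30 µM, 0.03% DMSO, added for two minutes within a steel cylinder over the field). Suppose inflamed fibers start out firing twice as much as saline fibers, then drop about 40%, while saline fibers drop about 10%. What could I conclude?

If I imagine attributing this to TRPA1 and being wrong, what would the saline comparison have missed? I first think of the solvent and cylinder. But 0.03% DMSO is only about 4 mM, well below concentrations expected to impair conduction, and both groups get the same enclosure. The 10% fall in saline fibers suggests that their shared effect is small. They would have to act about four times as strongly in inflamed skin, which seems unlikely.

The better hiding place is stimulus order. The drug always comes second, so if inflamed fibers fatigue more because they fire more, the saline group could look fine while rundown mimicked inhibition. Yet minute-long rests allow substantial recovery, and fatigue would need to supply an extra 30 percentage points. I could believe it contributes a little, but probably not most of that. A vehicle-only repeat in inflamed fibers would measure it.

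I also wonder about general suppression by the antagonist. However, 30 µM is a conventional concentration for TRPA1 block, and nonspecific dampening should have affected the saline fibers more visibly.

Setting saline baseline firing at 100, I get inflamed fibers falling from 200 to 120 and saline fibers from 100 to 90, so the gap shrinks from 100 to 30. I would conclude that inflammation sensitizes these C fibers to force and that ongoing HC-030031-sensitive activity, most likely TRPA1, supports much of the increase, roughly 70% on these figures. That doesn't establish that TRPA1 is itself the force sensor, since it could amplify another transducer's signal.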